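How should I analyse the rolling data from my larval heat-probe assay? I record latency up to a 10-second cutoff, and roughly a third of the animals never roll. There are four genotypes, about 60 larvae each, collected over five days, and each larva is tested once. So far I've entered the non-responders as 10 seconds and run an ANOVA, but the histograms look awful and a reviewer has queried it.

Use survival analysis, with the non-responders right-censored at 10 seconds. You only know that their latency exceeded the cutoff, so entering 10 understates both the mean and the spread, and creates a spike that no transformation will remove. You shouldn't need new data.

1. Make one row per larva, with genotype, day, time and event (1 for rolled, 0 for didn't). Non-responders get time 10 and event 0.

2. Plot Kaplan-Meier curves as the cumulative fraction that has rolled, with 95% confidence intervals.

3. Fit a Cox model stratified by day, so that genotypes are compared within sessions. With R's survival package, use `coxph(Surv(time, event) ~ genotype + strata(day), data = d)`. Set your control as the reference level, and check that the genotypes overlap across days, since no model can separate a genotype from a day on which it was tested alone.

4. Report the overall genotype test, then your planned comparisons with Holm correction. Give hazard ratios with confidence intervals, where a value below 1 means a lower rate of starting to roll. If you have two parental controls, the experimental line should differ from both.

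5. Check proportional hazards with `cox.zph` and by inspecting the curves. If they clearly cross or the assumption fails badly, compare restricted mean latency up to 10 seconds, adjusting for day.

6. Give the number tested, percentage responding and Kaplan-Meier median for each genotype. Where fewer than half roll, report the median as greater than 10 seconds.

If you work in Prism, Kaplan-Meier curves with log-rank tests are a reasonable simpler route, provided the genotypes were balanced across days. If your main question is whether larvae roll at all, use logistic regression with genotype and day.

Once it's done, you can tell the reviewer: "We reanalysed latencies using a Cox proportional hazards model stratified by testing day, treating larvae that did not roll within 10 s as right-censored."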